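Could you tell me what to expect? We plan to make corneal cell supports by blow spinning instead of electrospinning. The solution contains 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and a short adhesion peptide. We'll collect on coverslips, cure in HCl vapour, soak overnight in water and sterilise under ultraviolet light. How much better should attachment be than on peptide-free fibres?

Your active ingredient has to sit through a long clean-up with nothing known to hold it. Clean-ups tend to remove loose components along with impurities, leaving a healthy-looking core. The bacterial enzyme formate hydrogenlyase, purified without oxygen, keeps its hydrogenase activity yet sheds nearly all of one loosely attached subunit, possibly because hydrogen in the chamber weakens the contact.

Your core is the fibre and your loose component is the peptide. I therefore suspect that you'll see little or no improvement, and might wrongly abandon blow spinning.

In electrospun mats of this composition, water leaches the peptide and erases its benefit, whereas making NaOH the first soak retains it. The reason is unknown, so I can't promise the same for your fibres. Split a dry, cured batch containing fluorescent peptide between water and 1 M NaOH, and measure both mats and liquids over 24 hours, with pH-matched standards and a dye-only alkali control. If the method transfers, the alkali-treated mats should keep their peptide through another day in water. In that case, give your culture mats 12 hours in 1 M NaOH at room temperature before any other liquid, then wash with medium until its pH stops changing.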